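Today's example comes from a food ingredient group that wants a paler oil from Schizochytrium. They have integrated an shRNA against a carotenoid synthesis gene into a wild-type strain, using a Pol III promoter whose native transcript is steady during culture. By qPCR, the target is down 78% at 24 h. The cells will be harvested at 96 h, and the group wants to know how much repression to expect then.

Your answer should be about 60 to 65%. In this organism, shRNA knockdown weakens as the culture ages, even when the promoter's native transcript stays flat. You cannot rely on slow growth or long-lived silencing complexes to preserve it. Stability over passages is no reassurance either, since that compares cultures of equal age.

First, ask whether the strain has an RNA-dependent RNA polymerase, or RdRP, the enzyme that amplifies the silencing signal. Wild-type Schizochytrium lacks one, which is a plausible but unproven reason for the fading.

Second, measure if you can. Sample three independent transformants and the parent at about 24, 60 and 96 h. At each time, knockdown is K = 1 − R_shRNA/R_parent, where R is normalised target mRNA.

Third, and this matters most, lower your prediction when early data are all you have. Adding an RdRP recovers roughly 20% at 96 h, so we borrow that as the size of the loss. Read as percentage points, it gives 0.78 − 0.20 = 0.58. Read as a relative gain, it gives 0.78/1.2 = 0.65. For weak knockdown, use the division, which cannot go negative.

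Fourth, call this an estimate, because we know the direction better than the size. Try losses of 5 to 35 points, a subjective range that here means 43 to 73% knockdown. If you model pigment flux, let the enzyme's capacity recover with time. If your conclusion changes within that range, get a late measurement.

Fifth, if repression must last, compare the same construct with and without an added RdRP, such as the fission yeast enzyme, throughout the run. Tune the depth by combining several promoter strengths with several target positions. Promoters usually offer the wider range, and you should rank the constructs during production.

Finally, do not carry this discount to another species, a strain with an RdRP or CRISPR interference without a time course.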